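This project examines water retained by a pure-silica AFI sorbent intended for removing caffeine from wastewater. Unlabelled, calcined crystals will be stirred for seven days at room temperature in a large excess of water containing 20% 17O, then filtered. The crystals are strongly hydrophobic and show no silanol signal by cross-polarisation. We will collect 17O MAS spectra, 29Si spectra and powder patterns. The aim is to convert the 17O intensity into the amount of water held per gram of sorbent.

The analysis will not assign all 17O intensity to water. Pure-silica frameworks, including AFI, exchange oxygen with liquid water without their pores filling, so part of the signal will come from the solid itself. Counting it as water would overstate retention, even if diffraction and 29Si spectra were unchanged.

1. We will dry a weighed portion at 80 °C, since enriched liquid swamps the framework signal.
2. We will record triple-quantum MAS, which excludes mobile water, to confirm labelling of Si–O–Si sites.
3. We will obtain the framework enrichment x from mass-normalised, short-flip-angle intensities against a known standard, allowing several percentage points of uncertainty.
4. We will calculate the exchanged fraction as f = (x − x0)/(xw − x0), where x0 is natural abundance and xw is 0.20.
5. We will exclude the framework contribution from the water estimate and check that estimate by mass loss on drying.

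Other pure-silica frameworks exchange roughly a tenth to a half of their oxygen in such a week. We have no dependable figure for AFI, so we will use our measured value.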